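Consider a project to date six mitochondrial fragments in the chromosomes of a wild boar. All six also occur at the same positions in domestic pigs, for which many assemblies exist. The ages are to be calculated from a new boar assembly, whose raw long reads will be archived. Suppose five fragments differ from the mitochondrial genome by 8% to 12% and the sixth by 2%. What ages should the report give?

A specialist would notice that all six values come from one assembly, although every fragment can be measured in many. This matters especially for the sixth. Certain pig insertions appear about 2% diverged in some assemblies but about 10% in most, perhaps because assembly or error correction replaces them with true mitochondrial sequence. They then look roughly five times younger. A young insertion also gives 2%, so the number alone cannot decide.

Find each locus by its nuclear flanks in many assemblies, ideally from different pipelines, and align all copies to one mitochondrial genome. Where identities agree, as they do for most shared pig insertions, date as usual.

Where the boar's identity is several percentage points higher, build a consensus from its raw long reads that cross from unique flanks into the fragment. If this is more diverged than the assembly, try dating it first. If it matches, the sequence is real, but its age is still that of the other copies. If no reads qualify, base the reported age on the lower identity common to many assemblies.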